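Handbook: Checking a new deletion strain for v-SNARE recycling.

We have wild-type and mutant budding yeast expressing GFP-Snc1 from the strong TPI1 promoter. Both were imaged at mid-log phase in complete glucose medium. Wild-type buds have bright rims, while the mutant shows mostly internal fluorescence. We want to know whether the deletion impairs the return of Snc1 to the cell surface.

1. Keep GFP-Snc1. Snc2 becomes the better reporter when expression is low and cells are starved in acetate, because Snc1 then turns diffuse. These cells are growing and express Snc1 strongly, so the standard assay applies.
2. Compare buds of similar size at identical exposures, because polarity changes through the cell cycle.
3. Divide surface fluorescence by total fluorescence after subtracting background, because expression varies between cells.
4. Read a lower ratio as consistent with impaired recycling, and check secretion, because an exocytic block also traps Snc1 inside.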